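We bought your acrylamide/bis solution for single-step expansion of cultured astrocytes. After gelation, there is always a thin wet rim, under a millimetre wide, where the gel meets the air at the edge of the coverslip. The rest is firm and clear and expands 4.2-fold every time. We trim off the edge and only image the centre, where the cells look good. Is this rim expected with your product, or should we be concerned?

Yes, that rim is expected, and there is no cause for concern. Oxygen from the air quenches the free radicals that drive acrylamide polymerization, so a thin strip at the exposed edge stays liquid or only partly sets. This happens with any acrylamide/bis solution. A firm, clear centre that expands 4.2-fold every time shows that the rest is polymerizing properly.

Carry on trimming the edge and imaging the centre. Take off an extra millimetre or so, since the gel next to the rim can be softer and swell unevenly. If you calculate expansion from gel dimensions, trim before taking the first measurement so that you compare the same piece. An asymmetric cut at one corner also helps you keep track of which side the cells are on.

The wet material can contain unreacted acrylamide, which is toxic, so wear nitrile gloves and put the trimmings and first rinse in your acrylamide waste.

If you ever need cells nearer the edge, you can narrow the rim by enclosing the gel with a spacer or polymerizing in a humid, nitrogen-flushed box. Otherwise, there is no need to change anything.

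It would only be worth investigating if the rim grew noticeably wider, the centre turned tacky or the expansion factor began to drift. In that case, make fresh APS first, then check the age of the TEMED and look for air bubbles under the coverslip.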